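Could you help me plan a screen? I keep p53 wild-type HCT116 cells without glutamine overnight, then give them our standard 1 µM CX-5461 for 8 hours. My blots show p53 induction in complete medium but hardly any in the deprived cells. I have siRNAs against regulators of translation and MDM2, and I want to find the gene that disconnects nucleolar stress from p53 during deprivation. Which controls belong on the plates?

First establish that your deprived cells experience nucleolar stress at all. Without glutamine, 1 µM CX-5461 can fail even to lower pre-rRNA, although uL5 and uL18 are still being made. You could spend the whole screen hunting a downstream block that isn't there.

Precondition cells for 16 hours with or without 4 mM glutamine, then give vehicle, 1, 3 or 10 µM for 8 hours. Blot p53 and measure pre-rRNA by RT-qPCR against the 5′ external transcribed spacer, normalising to each medium's own vehicle.

About 10 µM can restore both the pre-rRNA fall and the p53 rise. If it does, redirect the screen towards why the low dose fails, which is unresolved. Include vehicle, the lowest dose that moves both readouts, and an MDM2 inhibitor on every plate. Keep your original question only if pre-rRNA falls while p53 stays flat.

Before scaling up, confirm inhibition by nascent RNA labelling. Because CX-5461 also targets topoisomerase II, check γH2AX, dependence on uL5/uL18, and agreement with separately titrated BMH-21.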